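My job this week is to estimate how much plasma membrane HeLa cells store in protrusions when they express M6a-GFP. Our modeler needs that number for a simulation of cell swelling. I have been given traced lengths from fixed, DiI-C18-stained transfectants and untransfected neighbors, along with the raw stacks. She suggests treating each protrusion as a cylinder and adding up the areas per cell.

Cylinder area is π times diameter times length, so any missing length carries straight into her model. DiI can miss induced tubules or fade before their ends. Subtracting the neighbors will not cancel that error, because they have few such tubules to lose.

I will retrace the stacks in GFP without looking at the old outlines. Dividing DiI counts by GFP counts, and DiI lengths by GFP lengths for matched tubules, will show the shortfall. I cannot borrow a correction factor, since the evidence is only qualitative and concerns one protein.

The neighbors have no tag, so I need new controls expressing a GFP-tagged surface membrane protein that does not tubulate. Red fusions with NBD-C6-sphingomyelin, which fills tips better, would be another route once validated.

Retracing also cannot recover anything the fixative destroyed. I will therefore measure GFP counts and lengths in both groups before and after fixation. If either declines, she gets areas from quick, low-light imaging of living cells, with the assumed diameter stated.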